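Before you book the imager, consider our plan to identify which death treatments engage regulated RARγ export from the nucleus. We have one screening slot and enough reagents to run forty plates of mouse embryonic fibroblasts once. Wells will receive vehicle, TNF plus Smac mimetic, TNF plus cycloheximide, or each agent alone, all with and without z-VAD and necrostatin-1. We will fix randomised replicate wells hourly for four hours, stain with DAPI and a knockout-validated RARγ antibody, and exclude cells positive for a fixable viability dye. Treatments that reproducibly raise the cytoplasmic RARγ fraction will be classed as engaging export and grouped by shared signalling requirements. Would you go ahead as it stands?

The screen measures where RARγ is, while the classification concerns how it got there. Several alternative explanations are already covered. Knockout validation addresses antibody specificity, randomisation handles plate position, and single-agent wells reveal effects of cycloheximide or Smac mimetic alone. Hourly sampling should catch a sustained shift, and the viability dye removes cells with ruptured plasma membranes.

However, the dye says nothing about the nuclear envelope. During apoptosis, caspases cleave nuclear pore proteins and lamins, and the nucleus becomes leaky while the plasma membrane still excludes dye. Both TNF combinations can bring fibroblasts to this stage within four hours. RARγ, at roughly 50 kDa, exchanges on and off chromatin and could then escape passively. Such cells would pass the viability filter and show a reproducible rise in cytoplasmic fraction. DAPI would flag condensed or fragmented nuclei, but leakage can precede those changes.

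The inhibitors might seem to resolve this. Yet if z-VAD abolishes the shift, caspases could either be signalling for export or damaging the barrier. Necrostatin-1 has the same ambiguity, since blocking RIPK1 also prevents the damage downstream of it. Treatments would thus fall into convincing groups that might simply reflect how they kill.

Separating these readings requires evidence about transport and barrier integrity, and with only one run it must be collected in that run. Leptomycin B blocks CRM1, the likeliest export route, without sealing a damaged envelope. An unrelated soluble nuclear protein of similar size should stay nuclear during selective export and escape during leakage.

As it stands, the plan carries a serious risk of labelling nuclear leakage as regulated export, and should be amended before booking. Some replicate wells should be reassigned to matched leptomycin B arms, and a co-stain for such a nuclear protein added throughout. Export should be called where RARγ moves while the marker stays, with leptomycin sensitivity establishing CRM1 dependence.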